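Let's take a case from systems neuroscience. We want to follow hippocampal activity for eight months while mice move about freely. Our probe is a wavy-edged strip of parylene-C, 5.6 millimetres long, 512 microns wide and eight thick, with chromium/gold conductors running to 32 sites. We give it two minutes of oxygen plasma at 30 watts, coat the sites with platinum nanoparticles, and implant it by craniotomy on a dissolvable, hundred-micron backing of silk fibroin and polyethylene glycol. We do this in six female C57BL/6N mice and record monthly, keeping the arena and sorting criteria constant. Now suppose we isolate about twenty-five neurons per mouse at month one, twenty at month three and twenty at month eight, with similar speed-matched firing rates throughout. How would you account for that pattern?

Your yield falls by about a fifth over two months and then holds for five, going from roughly 0.8 to 0.6 neurons per site. Had the initial proportional loss continued, you would have only about eleven neurons per mouse at month eight. Whatever caused the drop therefore seems to have run its course.

The main concern is that the probe provokes scarring and neuron loss, leaving you recording from altered tissue. Insertion does make a wound about half a millimetre wide and a tenth thick. However, the polyethylene glycol dissolves quickly, the silk softens and disperses, and the acute response largely subsides over weeks. The remaining parylene is roughly fifty times less stiff than silicon as a material. Because bending stiffness scales with thickness cubed, your strip is a few hundred times more flexible than a 15 micron silicon shank of equal width, which greatly reduces continued rubbing. Sortable spikes come mostly from within roughly 50 microns, so a neuron-depleted zone growing to several tens of microns would remove most of your units. A thin, settled glial sheath fits your numbers, while progressive damage fits neither the plateau nor the steady speed-matched rates.

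Water ingress or loss of platinum could also cost you units, but deterioration large enough to matter should keep reducing yield between months three and eight. Your impedance, noise and spike amplitude records would show any smaller effect.

I would read this as modest early settling followed by a stable interface. Tissue remodelling and slight probe movement probably pushed about five marginal units per mouse below your sorting threshold, after which the probe moved with the brain and kept sampling a similarly active population. That supports stable population recording for eight months, although the twenty neurons at the end need not be the same twenty you saw at month three.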